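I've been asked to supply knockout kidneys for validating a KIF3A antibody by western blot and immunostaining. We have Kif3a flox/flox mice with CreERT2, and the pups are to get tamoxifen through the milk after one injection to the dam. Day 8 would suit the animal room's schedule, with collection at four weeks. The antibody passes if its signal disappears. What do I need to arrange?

First I must measure Kif3a deletion in kidney, or I could reject a good antibody for detecting protein that is still there. With this route, measured Pkd1 deletion slips from 20–30% on days 1–2 to about 1% by day 8, perhaps through age-related changes in Cre activity or locus access. Kif3a needs its own numbers.

I'll pilot days 2 and 8 in separate litters, taking about three pups per group from different dams, plus uninduced controls, all at four weeks. Both days get a calibrated recombined-junction assay. Inside/outside ratios, the source of those Pkd1 figures, can underestimate deletion because leftover excised circles still amplify. For day 8 I'll plan for 1% or less, pooling wells to at least 100 positives and setting the detection limit with undeleted DNA.

Even 30% deletion would leave a strong band in whole-kidney lysate, so I need independently identified null cells for staining, or purified cells with verified deletion for blotting. I'll book day 2 and release material only once its deletion is confirmed.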